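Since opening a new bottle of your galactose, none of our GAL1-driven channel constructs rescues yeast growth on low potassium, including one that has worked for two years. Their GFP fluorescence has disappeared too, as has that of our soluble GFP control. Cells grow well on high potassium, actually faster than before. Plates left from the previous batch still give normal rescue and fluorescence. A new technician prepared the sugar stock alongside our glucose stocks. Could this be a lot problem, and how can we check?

It could be the lot, but my best bet is that glucose got into the stock during preparation, through a swapped bottle, wrong label or mixing. Glucose represses GAL1 and supports faster growth, which explains everything you see, and the old plates clear your strains and constructs. Next likeliest is glucose in the powder itself. Simply omitting galactose would not speed up growth.

The quickest check is a glucose oxidase test strip. Test the suspect stock and a fresh solution you make yourself from the new bottle, both diluted to 2%, alongside known good galactose and a 0.1% glucose control. If only the technician's stock is positive, it was the preparation. If the fresh solution is also positive, suspect the bottle.

To confirm, grow your soluble GFP control in raffinose with 100 mM KCl, then split it into 2% of each galactose, plus a glucose control. Check fluorescence after four to six hours and again overnight. If all the galactose samples induce, look for glucose elsewhere in the plate recipe, such as a premixed base.

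If fresh stock works, repour with 20% galactose that has been filter sterilised, since autoclaving can degrade it. If it fails while the good galactose works, set the bottle aside, switch lots, and send us the lot number and results to request a replacement.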